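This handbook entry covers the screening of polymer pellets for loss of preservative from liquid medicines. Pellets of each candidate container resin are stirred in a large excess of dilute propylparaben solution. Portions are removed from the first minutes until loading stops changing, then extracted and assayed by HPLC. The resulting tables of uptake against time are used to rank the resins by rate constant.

The customary exponential through zero can overstate k severalfold and scramble rankings while fitting nicely, because it mistakes fast initial diffusion into the resin for rapid equilibration.

1. Delete (0,0), since retaining it preserves much of the bias.
2. Fit uptake as q = qe − (qe − q0)exp(−kt), with plateau qe. Let q0 vary so that it absorbs the early surge and k describes the later approach.
3. Compare early residuals with the customary fit's, because this correction has had little independent testing. Keep the customary value only if q0 is negligible and the constants agree.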